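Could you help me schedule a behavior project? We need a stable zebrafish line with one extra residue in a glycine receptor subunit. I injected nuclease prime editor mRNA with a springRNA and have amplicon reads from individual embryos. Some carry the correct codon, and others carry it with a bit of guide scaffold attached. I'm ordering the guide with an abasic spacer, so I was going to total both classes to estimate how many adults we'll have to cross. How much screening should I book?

Totaling those classes would overstate your supply of correct alleles and leave you short of crosses. The spacer does reduce scaffold copying, but fish embryos show no clear matching rise in exact insertions, whatever it does in human cultures. Budget on your present exact reads divided by all reads. A small benefit remains possible, as few loci have been examined.

To shorten the screen, spend the order on a pegRNA. After the scaffold, put about 13 nt of homology template, the reverse complement of your codon, and a 10–13 nt primer-binding site. Expect several times as many exact alleles, probably because the arm anneals and fixes the far junction.

Have the guide end-protected, keep using mRNA, and hold the injected embryos at 32°C. Sequence about ten separately and size the cohort from their exact share of total reads. Leave the unedited reads in that calculation, or a guide that merely makes fewer mistakes will seem more productive.

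Then book a first round of outcrosses and sequence the offspring. Let that measured transmission determine the remaining screening and your start date.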